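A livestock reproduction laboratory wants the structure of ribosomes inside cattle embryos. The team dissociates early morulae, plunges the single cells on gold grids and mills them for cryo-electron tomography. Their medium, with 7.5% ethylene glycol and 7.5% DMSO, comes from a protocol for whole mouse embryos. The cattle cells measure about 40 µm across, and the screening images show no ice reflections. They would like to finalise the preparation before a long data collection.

The right preparation follows from two events, the freezing of the cell and the formation of its image.

During freezing, heat escapes through the surface. For conduction, cooling time scales roughly with diameter squared, so a 40 µm cell cools several times faster than an 80 µm mouse embryo. Crystals have less time to grow, and the minimum concentration for vitrification, c*, falls.

During imaging, the signal is proportional to the protein's scattering potential minus that of the solvent. Raising the cryoprotectant concentration c shrinks this difference, leaving less signal for aligning ribosomes.

Below c*, crystals damage the specimen. Above it, further additive costs contrast. The best setting is therefore the lowest that reliably clears c*. An absence of reflections shows only that c is at least c*, and says nothing about the size of the overshoot.

The scaling is too crude to predict c*, so it must be measured.

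1. Start from a similar cell. Isolated 35 µm blastomeres from 6/8-cell mouse embryos vitrify with 2.33% of each compound, but incompletely with 1.75%. This is unverified for cattle cells, which here are larger and also contain more lipid.
2. Make a series around that value, such as 5%, 3.5%, 2.33% and 1.75% of each.
3. Load the cells in stages, beginning with three minutes at 1.75%, and freeze promptly after the final equilibration.
4. Keep blotting identical and spread the cells apart, since close neighbours are hardest to vitrify.
5. Mill cells from several grids per dose and inspect their interiors for crystalline ice at several tilts.
6. Select the weakest mixture that passes consistently. If all pass, continue downward.
7. Check the benefit at equal lamella thickness and defocus. Plot 1/d² against ln N, where d is resolution and N is particle number. The slope is 2/B, so a steeper line means a smaller B-factor and better data.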